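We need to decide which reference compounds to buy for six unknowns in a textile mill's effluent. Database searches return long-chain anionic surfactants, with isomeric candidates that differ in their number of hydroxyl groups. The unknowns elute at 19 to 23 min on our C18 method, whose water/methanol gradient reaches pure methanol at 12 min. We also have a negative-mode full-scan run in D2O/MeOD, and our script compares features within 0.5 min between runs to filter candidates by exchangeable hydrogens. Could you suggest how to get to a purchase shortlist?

Redo the pairing before you discard any candidate. In D2O/MeOD, surfactants with a polar head and long apolar tail can move from the methanol hold to the gradient's end, up to about 10 min earlier. Your script could miss them or pair them with unrelated ions, and a wrong hydrogen count would eliminate the right structure.

For each candidate with n hydrogens on O, N or S, extract the normal m/z plus (n−1) × 1.00628. Search from 10 min to beyond the original time, since some peaks do not move, and look first for sharpened peaks at 12 to 15 min. Exclude carbon-13 signals, which lie 0.0029 Da below one deuterium shift.

Reacquire MS/MS with an inclusion list over that wide window, and require corresponding fragments and consistent movement of any homologues. Run a late surfactant standard in both eluents too, because this behavior is documented for only one laboratory and column type.

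Then shortlist the candidates whose n fits a confirmed pair. Leave unpaired unknowns undecided, as weak negative ions can vanish.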